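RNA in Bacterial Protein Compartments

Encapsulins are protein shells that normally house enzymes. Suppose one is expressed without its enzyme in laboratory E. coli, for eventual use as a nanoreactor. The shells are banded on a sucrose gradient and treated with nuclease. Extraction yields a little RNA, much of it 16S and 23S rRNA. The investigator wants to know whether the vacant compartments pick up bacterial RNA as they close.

Purify an equal number of empty-vector cells in parallel, and judge each RNA against the fraction from the same gradient position. Collect that fraction even when no band is visible. Cellular complexes may sediment with shells and shelter RNA from digestion, so nuclease resistance alone cannot establish packaging. Neither buffer nor whole-cell RNA measures this contribution.

Aim for three independent pairs, with identical dialysis, digestion, extraction and sequencing, and record their yields. Divide each transcript's counts per million in the shell fraction by its value in the control. An eightfold excess with adjusted p below 0.01 in edgeR is a reasonable initial threshold. Since libraries report proportions, also compare rRNA and candidates by RT-qPCR on equal volumes.

Describe RNA without an excess as indistinguishable from background, although random capture remains possible. For enriched RNA, check whether opening the shells permits digestion, and give the control the same treatment.

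This precaution rests on limited evidence from CsCl-purified animal virus particles. The size of the background in bacteria and sucrose must be measured directly.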